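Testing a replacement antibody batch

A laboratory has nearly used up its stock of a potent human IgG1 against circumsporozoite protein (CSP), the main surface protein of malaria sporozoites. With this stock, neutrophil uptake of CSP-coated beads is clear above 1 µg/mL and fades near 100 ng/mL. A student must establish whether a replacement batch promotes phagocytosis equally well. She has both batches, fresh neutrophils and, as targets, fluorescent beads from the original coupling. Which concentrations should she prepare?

She should use the established bead range. A threefold series of eight points starting at 10 µg/mL covers both clear uptake and its disappearance.

A different range is needed when the target changes from beads to live sporozoites. Beads can greatly understate the potency of a strong anti-CSP antibody, which may drive parasite uptake at a few ng/mL, possibly because native CSP is so densely displayed. Bead doses would then probably overshoot and could also kill parasites directly. Here, however, the targets are the same beads that produced the existing curve. Antigen presentation is unchanged and there is no parasite to kill, so that curve is the right guide. Centering on low ng/mL doses would leave most wells at background.

Dilute the two batches side by side, opsonize equal numbers of beads, and wash as before. Add neutrophils from a single donor, and include wells without antibody. Subtract that background and compare the curves along their rising portions. Agreement within the assay's usual variation supports using the replacement batch.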